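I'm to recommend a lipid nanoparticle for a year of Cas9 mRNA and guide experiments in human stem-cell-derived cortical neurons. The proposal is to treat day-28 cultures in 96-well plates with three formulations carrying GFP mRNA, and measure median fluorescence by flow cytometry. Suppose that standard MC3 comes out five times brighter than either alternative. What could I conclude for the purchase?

I'd be measuring one thing in order to buy another. A proxy preserves order when both outcomes rise with the same underlying quantity. If the real task makes demands that the proxy never tests, even a wide margin can point the wrong way.

I'm tempted to say that editing will saturate, so MC3's lead will merely shrink. But that assumes one shared quantity called delivery. GFP is a lone short message, whereas editing needs a long message and a little guide active together. Particles probably wrap, shield or release those differently, and no saturation correction captures that. I could be buying a year's supply of the weaker editor.

All I could conclude is that MC3 gives more GFP. In human neurons, cargo dependence can overturn a severalfold reporter advantage, though nobody can tell me how commonly. Nor would dimness be evidence in the others' favour.

I'll request small amounts of all three and fill them with Cas9 mRNA and one modified guide, 1:1 by mass. Triplicate wells will get 125 ng total RNA per 20,000 cells in 100 µL, or a lower dose. After two weeks I'll compare indels and survival. The big order waits until the winner repeats with fresh particles and another differentiation.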